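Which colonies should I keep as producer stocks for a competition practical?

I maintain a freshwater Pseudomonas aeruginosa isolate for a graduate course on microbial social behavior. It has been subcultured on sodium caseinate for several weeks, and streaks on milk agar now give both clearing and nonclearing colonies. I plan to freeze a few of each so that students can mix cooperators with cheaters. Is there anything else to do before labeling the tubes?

Test your clearing colonies for growth with N-acetyl-L-glutamate (NAG) as their only nitrogen supply. Add 0.5% NAG and 0.5% sodium pyruvate to ammonium-free M9 agar, patch fresh colonies beside the original isolate and a known rpoS mutant, and incubate for 24 hours at 37°C. Reject faint growers and nongrowers as producer stocks.

Weeks on caseinate can select rpoS mutants, which still clear milk with LasB but rely on other cells for the aminopeptidase PaAP. Choose one by accident and your class will be mixing two cheaters.

Next, check the colonies you intend to keep, because partial mutants can pass on agar. Start liquid NAG cultures at OD600 0.05 and read them at 18 hours. A keeper should match the original isolate, whereas null mutants should stay below about 0.1. Confirm that it also grows well alone on casein, and sequence rpoS and lasR. Your cheater stocks should grow poorly alone and increase when rare among producers.

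The NAG screen has limited support, all from PAO1, so these checks also show whether it works in your strain.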